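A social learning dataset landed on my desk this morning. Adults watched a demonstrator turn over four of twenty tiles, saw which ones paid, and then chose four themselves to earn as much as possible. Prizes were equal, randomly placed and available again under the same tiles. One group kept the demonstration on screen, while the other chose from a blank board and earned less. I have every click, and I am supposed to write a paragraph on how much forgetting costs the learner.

Most people would subtract one group's mean earnings from the other's and call the result forgetting. But a blank board can prompt a minority to replay the whole demonstration, losing tiles included, even after practice and a passed comprehension quiz. Those people have retained every location. Their errors can produce much the same mean as widespread forgetting, so my main job is to establish what each person did.

First I will check that both groups saw the same mix of demonstrations, from zero to four hits, since the poor ones expose copying best. Then I will count omitted hits, M, and repeated misses, F, and plot each person's rates to look for a separate cluster.

Next comes the classification. I will flag exact copies, leaving out all-hit demonstrations, and complete avoidance, leaving out no-hit demonstrations. Anyone showing either pattern on at least half their eligible trials gets that label. I will compare prevalence between groups, inspect the distribution and try other cutoffs.

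Could the matches be luck? With N tiles, k picks and h hits, someone who keeps the hits and guesses the rest matches with probability 1/C(N−h, k−h), where C counts combinations. With two hits on my board, that is only 1/153.

I will also plot errors against demonstration quality. Copying errors vanish after perfect demonstrations, whereas forgotten hits still show up there.

Finally, I will compute expected rewards lost as (1−p)M + pF, where p is the chance that an undemonstrated tile pays. I will report the gap for everyone, then show it with and without habitual copiers. If it mostly disappears, that points to them, though only descriptively, because the condition influences who copies.

Clicks cannot tell me whether copiers assumed a recall test, saved effort or lost track of which tiles paid. I will propose separate location and outcome probes, plus a question about their aim.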